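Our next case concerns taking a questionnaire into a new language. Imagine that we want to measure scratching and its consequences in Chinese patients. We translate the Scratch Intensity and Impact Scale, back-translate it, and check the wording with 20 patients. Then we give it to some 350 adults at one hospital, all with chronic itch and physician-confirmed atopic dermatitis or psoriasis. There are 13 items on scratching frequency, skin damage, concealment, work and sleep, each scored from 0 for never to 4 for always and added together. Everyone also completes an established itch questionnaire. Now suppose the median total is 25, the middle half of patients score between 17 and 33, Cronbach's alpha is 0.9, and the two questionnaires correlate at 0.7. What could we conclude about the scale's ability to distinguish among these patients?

We begin with the room the scale provides. Thirteen items scored from 0 to 4 give totals from 0 to 52, so a median of 25 sits almost at the centre. Might patients nevertheless be piled up at either end, where differences between them would disappear? Our quartiles lie 17 points above the floor and 19 below the ceiling, symmetrically around the median. If the distribution is roughly bell-shaped, they imply a standard deviation of about 12, with only around 1–2% of patients at each limit. To reach the usual threshold for concern, 15%, most of an outer quarter would have to give the same extreme answer to all 13 items. That is implausible with this spread, so we can set it aside.

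Next we ask whether the spread exceeds the noise. Taking alpha of 0.9 as our reliability, the standard error of measurement is roughly 12 times the square root of 0.1, or just under 4 points. Two patients about 10 or 11 points apart are thus likely to differ in reality, and our quartiles are 16 points apart. The correlation of 0.7 tells us that these differences track itch, as we would expect of a related but distinct measure.

We can conclude that the translated scale distinguishes well among these patients, spreading them over a broad range with high internal consistency and good convergent validity.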